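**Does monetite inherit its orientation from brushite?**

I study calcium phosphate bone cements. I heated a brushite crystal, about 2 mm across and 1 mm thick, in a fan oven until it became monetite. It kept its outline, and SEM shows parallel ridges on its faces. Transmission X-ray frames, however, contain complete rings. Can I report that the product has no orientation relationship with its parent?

**Best answer**

That millimetre of thickness stands out, because the released water has to get through it. Gypsum of this size keeps its shape and grows aligned surface needles, yet its bulk becomes essentially random bassanite. Apparently, water trapped inside dissolves the parent and precipitates new crystals. A fan cannot remove that water. In micrometre-sized gypsum grains, orientation survives.

Brushite may behave differently, so test it before reporting:

1. Grind unheated crystals, pass them through a 35 µm sieve, and then heat the powder. Crushing your existing product cannot restore lost alignment.
2. Confirm conversion, and disperse the grains in absolute ethanol onto carbon-coated TEM grids.
3. Record brief electron diffraction exposures at several positions on several grains. Index them, since the beam can create other phases.

Single-crystal spots from a porous grain that began as one crystal support inheritance. The exact relationship requires indexing the parent too.

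Also inspect a partly converted large crystal in transmitted light. Cavities containing jumbled crystals would suggest that trapped water caused your rings.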